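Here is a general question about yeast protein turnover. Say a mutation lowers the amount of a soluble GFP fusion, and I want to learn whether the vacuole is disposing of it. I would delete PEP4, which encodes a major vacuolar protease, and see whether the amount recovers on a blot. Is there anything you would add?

People usually read recovery as vacuolar degradation, but a stronger band carries no information about location. In Sit4-deficient budding yeast, PEP4 deletion greatly boosts the overexpressed adaptor Aly2-GFP in the cytoplasm while vacuoles gather no GFP. Only looking will tell whether your fusion does the same.

Add single-cell imaging of wild type and mutant, each with and without PEP4, using 15 μM CMAC to stain vacuoles. Conclude vacuolar degradation if the fusion enters them and releases free GFP only with Pep4. Failing that, claim just the rise in abundance.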